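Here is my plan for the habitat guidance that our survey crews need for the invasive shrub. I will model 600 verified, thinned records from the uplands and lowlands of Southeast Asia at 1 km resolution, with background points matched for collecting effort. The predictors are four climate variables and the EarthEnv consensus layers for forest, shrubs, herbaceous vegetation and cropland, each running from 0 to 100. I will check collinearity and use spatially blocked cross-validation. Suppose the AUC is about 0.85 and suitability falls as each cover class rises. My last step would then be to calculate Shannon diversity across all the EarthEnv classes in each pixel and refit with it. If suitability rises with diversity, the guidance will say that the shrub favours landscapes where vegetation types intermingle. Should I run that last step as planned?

Your safeguards deal reasonably well with the usual troubles. Verification limits misidentification, thinning and effort-matched background reduce the pull of well-visited places, and spatial blocking makes it harder for neighbouring records to inflate the AUC. I would accept that the model predicts usefully. Your guidance, though, depends on what the predictors mean on the ground.

If suitability falls as forest, shrubs, herbs and crops each increase, what is left in the best pixels? The EarthEnv classes sum to about 100, so lowering one while holding your others fixed raises something you omitted, such as built-up land, barren ground or water. Your four declines could simply describe a shrub that likes settlements or riverbanks. A collinearity check need not flag this, and Shannon diversity across all classes would count a mixture of town, water and cropland as diverse.

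Restricting the index to vegetation would leave a deeper difficulty. These layers combine several satellite classifications, and their percentages reflect agreement among those products as well as actual cover. A pixel can be split between forest and shrubs because it contains patches of each, or because it holds uniform regrowth that one product calls forest and another calls shrubland. Shannon diversity is high in both cases. Regrowth and plantations are hard to classify, and they are also plausible places for an invasive shrub.

Suitability could therefore rise with diversity even if the plant is indifferent to intermingling. The relationship would survive blocked validation, because the maps could disagree about the same habitats in every block. Your crews would then be sent to vegetation boundaries and might pass over broad stands of infested regrowth.

The shrub may really favour mosaics, but I am confident that this step cannot establish it, so I would change it. Refit with the built-up, barren and water classes represented, and measure intermingling directly from a single fine-resolution vegetation map of suitable date. Put the mosaic advice in the guidance only if that measure still predicts the shrub.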